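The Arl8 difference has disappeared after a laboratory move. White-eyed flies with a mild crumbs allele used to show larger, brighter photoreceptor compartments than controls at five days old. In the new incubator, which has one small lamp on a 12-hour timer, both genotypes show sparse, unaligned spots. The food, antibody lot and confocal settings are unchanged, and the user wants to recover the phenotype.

Measure light at the vials and bring it to 2,100–2,500 lux, keeping the 12-hour nights completely dark. The defect requires light, and the loss of control rows makes a weak lamp the likely cause, although the minimum intensity is unknown. Do not run bright lamps continuously, because controls then cluster too. Repeat the five-day exposure, confirming restored control rows and intact mutant rhabdomeres. This allele tolerates ten days of the cycle. Pilot brightness and duration before housing other mutants there, since some degenerate at lower intensities despite dark nights.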